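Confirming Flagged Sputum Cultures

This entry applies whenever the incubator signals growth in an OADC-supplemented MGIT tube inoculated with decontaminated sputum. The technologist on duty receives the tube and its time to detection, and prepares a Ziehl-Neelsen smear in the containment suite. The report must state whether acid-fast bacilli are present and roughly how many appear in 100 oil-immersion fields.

1. Verify that OADC was added, because its albumin is the raw material for the adhesive.
2. Inside the cabinet, spread 40 µL over a 1 cm circle and dry it completely to form a thin film. Prepare uninoculated medium alongside, since debris is also retained and the false-positive rate is unknown.
3. Fix at 65°C for 2 hours. Do not stain yet, because heat alone lets enough bacilli escape to make a positive culture read negative.
4. Apply UV-C directly to the uncovered smear. This is the decisive step, as it makes the albumin anchor the cells. Allow 10 minutes in the crosslinker at about 3.5 mW/cm², or at least 4 hours under the closed cabinet's germicidal lamp.
5. Stain and read at 1,000×, maintaining containment precautions because organisms may survive fixation. Expect a redder background.
6. Qualify each lamp, since outputs differ. Test several times in triplicate from one culture against controls under dark paper, and adopt the shortest giving plentiful, well-stained bacilli on coded slides. Validate sparse samples separately, because UV can weaken the stain.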